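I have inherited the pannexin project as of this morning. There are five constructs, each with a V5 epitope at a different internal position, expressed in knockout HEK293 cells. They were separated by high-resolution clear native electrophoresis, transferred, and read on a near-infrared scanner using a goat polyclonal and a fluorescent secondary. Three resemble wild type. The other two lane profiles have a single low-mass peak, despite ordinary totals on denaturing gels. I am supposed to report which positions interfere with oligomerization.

What does the scanner actually measure? It measures bound goat antibody, so changing the gel system and detector has not removed the weakness of any native immunoblot. If V5 destroyed a dominant epitope and oligomerization buries the others, I would get these profiles from a protein that assembles. A small oligomer population could also fall below detection. Matching denatured totals rule out neither explanation.

Above all, I need a second probe and a readout that uses no antibody, since V5 might itself be inaccessible.

I will first fractionate the cells and test protease accessibility, watching a cytosolic protein to be sure that the cells stayed sealed. I will also compare detergent supernatant and pellet, since insoluble material never gets into a lane.

Each extract then goes onto twin native gels, one for the goat serum and one for anti-V5. Both need untagged pannexin, untransfected knockout cells, and a variant tagged elsewhere whose activity I have verified. The denaturing dilutions may be far too weak, so I will titrate afresh and scan at several settings.

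For function, I can measure stimulated dye uptake against the knockout, as near native expression as possible. I will also look for wild-type conductance in bilayers, collecting at least 100 insertions from three or more membranes, with knockout fractions to identify background channels. That bears on oligomerization only if conductance depends on subunit number.

My rules will be these. A specific full-size peak with either probe means that some oligomer exists, but peak areas will not give me a percentage. Only small forms with both probes, plus a matching functional change, supports impaired assembly or stability, perhaps indirectly caused. Activity with no large peak leaves masking, scarcity, detergent sensitivity and an active small species open. In that case I would try mass spectrometry on gel slices, checking the approach on wild type first.

Today's entry for those two constructs is "full-size complex not detected with one antibody."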